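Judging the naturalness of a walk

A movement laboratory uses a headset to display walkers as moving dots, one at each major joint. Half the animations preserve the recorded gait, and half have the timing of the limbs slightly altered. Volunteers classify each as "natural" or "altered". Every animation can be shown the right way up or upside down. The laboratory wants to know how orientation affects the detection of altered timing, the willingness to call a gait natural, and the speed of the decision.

The most important choice is the trial order. Shuffling everything together looks safe, but an upside-down walker seems unnatural whatever its timing. When orientation keeps changing, volunteers may partly report which way up the figure is. The changes may also distract them, slowing inverted trials most. The schedule could thus create differences in bias and speed that would be credited to gait perception.

1. Put upright and inverted walkers in separate blocks, and change orientation only at a rest break. Start half the volunteers with each orientation.
2. Within each block, present equal numbers of natural and altered animations in random order.
3. Use the same animations in both orientations, and note any with an especially revealing movement.
4. Accept answers only after the animation ends, so that viewing time is equal.
5. For each volunteer and orientation, find H, the proportion of natural animations called natural, and F, the proportion of altered animations called natural.
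6. Calculate sensitivity, d′ = z(H) − z(F), and criterion, c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. Negative c means a leaning toward "natural".
7. Compare d′, c and log reaction time between orientations, and check whether the differences depend on block order. Also test each criterion against zero, since a general preference for "natural" may persist.

Expect a real sensitivity advantage to survive blocking, while differences caused by mixing should shrink or disappear.

This advice rests on limited evidence from playback judgments of faces. Its extension to walkers is plausible but untested, the mechanisms are hypotheses, and small effects may remain. To check it, randomly assign volunteers to mixed or blocked schedules with equal trial counts and test the design-by-orientation interaction. Mixing is still reasonable for an inconspicuous factor unrelated to the answers, or when switching is the subject of the research.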